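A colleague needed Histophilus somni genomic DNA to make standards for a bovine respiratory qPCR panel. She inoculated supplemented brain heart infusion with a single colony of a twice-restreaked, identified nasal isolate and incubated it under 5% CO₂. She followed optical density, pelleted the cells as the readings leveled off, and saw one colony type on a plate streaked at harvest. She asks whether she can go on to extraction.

Extract the pellet she has, because the optical density plateau was a sound signal to harvest.

Total growth becomes a poor guide when a whole swab goes into broth. Faster bacteria then dominate turbidity and 16S counts, and H. somni may keep rising for hours after those level off. In that setting, the harvest time has to come from species-specific curves in known-positive samples.

Her broth began from one purified colony, and the harvest plate supports its purity. The growth curve she measured is therefore the H. somni curve. There is no competing population to conceal it, so a qPCR time course would add nothing useful, and waiting longer would risk cell lysis. Supplements and CO₂ were also the right choice for an isolate growing alone.

She should measure the extracted DNA by fluorometry and calculate genome copies as mass in grams × 6.022 × 10²³, divided by the product of genome length in base pairs and 660. After allowing for target copies per genome, she can prepare tenfold dilutions and check linearity and amplification efficiency as usual.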